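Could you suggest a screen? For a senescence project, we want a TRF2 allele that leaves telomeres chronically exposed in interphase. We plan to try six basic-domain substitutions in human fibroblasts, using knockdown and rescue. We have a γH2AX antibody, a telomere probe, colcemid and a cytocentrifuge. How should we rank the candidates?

Your equipment invites an indirect measure: count foci on spreads after a 2 h arrest and call them inherited. But a short collection excludes new events only while those events are slow to start, and changing the machinery that holds them off can remove the wait.

Mitotic deprotection ordinarily takes about four hours, yet one substitution in TRF2 can apparently bring it within two. Your top candidate could therefore protect interphase telomeres perfectly well, and be useless for your purpose.

Rank all six on untreated interphase nuclei instead. Count γH2AX-positive telomeres in 45 nuclei per line in each of three biological replicates, and subtract the wild-type rescue mean. Include control and knockdown-plus-vector lines, to confirm that depletion raises counts and rescue suppresses them. If you also make 2 h spreads, pass over any allele that is high there but normal in nuclei, since it probably just loses protection early in mitosis.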